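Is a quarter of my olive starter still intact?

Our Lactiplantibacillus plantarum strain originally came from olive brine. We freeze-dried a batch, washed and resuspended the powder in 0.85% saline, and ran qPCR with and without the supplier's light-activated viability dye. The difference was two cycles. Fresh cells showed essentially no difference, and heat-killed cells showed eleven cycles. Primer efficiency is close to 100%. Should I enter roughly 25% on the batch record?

Best answer: Yes. Viability dye can leave a misleading dead-cell signal when it must work in concentrated brine on S-layer-covered cells such as Halobacterium. That calls for partly replacing salt with sucrose, loosening the S-layer with EDTA and amplifying a long target. Your cells were stained in 0.85% saline, however, and the eleven-cycle killed control confirms good suppression. Use the ordinary calculation, 2^−(sample shift − fresh shift), which gives 2^−2, or 25%. Record it as the membrane-intact fraction, with a range from replicates, and leave your preparation as it is.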